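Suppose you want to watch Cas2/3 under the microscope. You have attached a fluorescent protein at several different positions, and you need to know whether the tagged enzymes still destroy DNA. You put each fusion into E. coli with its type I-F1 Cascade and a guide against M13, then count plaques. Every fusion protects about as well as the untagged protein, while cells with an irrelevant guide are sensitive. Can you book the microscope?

A plaque fails to appear whenever something interrupts the phage's multiplication, and cutting its DNA is only one way to do that. Type I-F1 Cascade can stop M13 just by binding, although we don't know exactly how. Your tags could have killed the enzyme and left those plates looking identical. The irrelevant guide won't warn you, because it takes away binding and cutting together.

So leave out Cas2/3 and plate again. If protection persists, change the challenge. Give the cells a multicopy plasmid bearing the PAM and a perfectly matched protospacer, and give parallel cells a plasmid without the target. Plate dilutions with inducer, selecting for every plasmid. Your score is non-target colonies per microgram divided by target colonies per microgram, from three or more independent experiments.

Now, what would a dead fusion score? Expect well above one, because Cascade hinders plasmids somewhat too. The Cascade-only strain is therefore your floor, and untagged Cas2/3 is your reference. Check that they separate well beyond the noise, pick fusions near the reference, and verify degradation with purified protein.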